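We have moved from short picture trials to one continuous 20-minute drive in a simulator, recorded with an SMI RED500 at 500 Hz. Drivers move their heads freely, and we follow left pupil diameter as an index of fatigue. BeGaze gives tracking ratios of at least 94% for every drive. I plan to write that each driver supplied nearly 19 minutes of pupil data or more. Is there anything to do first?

Count the minutes directly before claiming them. SMI's ratio does not penalize blink time, and its blinks apparently have no upper duration, so a lengthy dropout can leave the score untouched. Even a highly rated drive could lack a third of one eye's signal.

Count uninterpolated left-eye samples with a positive diameter and no blink label, then divide by 30,000 for minutes. Find each drive's longest blinks, treating those over five seconds as suspected tracking loss. Evidence for this problem is limited and comes from the RED250, so plot your counted coverage against the ratios.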